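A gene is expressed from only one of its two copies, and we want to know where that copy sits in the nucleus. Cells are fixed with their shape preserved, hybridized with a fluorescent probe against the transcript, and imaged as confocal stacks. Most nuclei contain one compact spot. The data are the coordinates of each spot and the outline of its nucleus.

Confirm by RNA–DNA FISH that spot and gene coincide before reporting allele positions. The probe detects RNA wherever it accumulates, so spot position equals gene position plus an unknown offset. Brightness and compactness cannot reveal that offset, which means the gene needs its own label. Preserve the RNA signal with tyramide, denature, and probe the locus in another colour. Calculate d = √(Δx² + Δy² + Δz²) to the nearer allele. If d consistently falls within a resolution-based cutoff, such as 1 µm, measure from that allele's DNA signal. Otherwise, the spot locates only RNA.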